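Should you budget around default performance? A peptide with more charges than basic residues can seem to need extra sample in a mass spectrometer, when it really needs gentler collisions, probably because it breaks unusually easily.

Likewise, the gene assembler SOAPdenovo-Trans can seem to need more sequencing, when stricter read trimming would help, probably by removing errors that other programs tolerate. Any candidate run far from its optimum looks more expensive than it is.

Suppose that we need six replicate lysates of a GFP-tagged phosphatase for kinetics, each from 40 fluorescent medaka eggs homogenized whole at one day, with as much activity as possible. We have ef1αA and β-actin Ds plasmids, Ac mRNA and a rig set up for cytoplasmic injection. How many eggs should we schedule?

Injection site is our equivalent of collision energy or trimming. Budgeting for the cytoplasm, where the promoters tie, would save a few eggs but commit us to weak lysates. Only ef1αA gains in yolk, giving about 3.5 times the reporter activity, so schedule for that pairing.

1. Assume 68% survival and 95% fluorescence among survivors. Each lysate needs about 62 injected eggs, or roughly 375 in all.
2. Mix 10 ng/µL ef1αA plasmid with 100 ng/µL Ac mRNA.
3. Inject 2–4 nL into the yolk of one-cell eggs.
4. Harvest after one day at 28°C, keeping the yolk.
5. Confirm the phosphatase's gain against a cytoplasmic batch before booking the remaining sessions.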